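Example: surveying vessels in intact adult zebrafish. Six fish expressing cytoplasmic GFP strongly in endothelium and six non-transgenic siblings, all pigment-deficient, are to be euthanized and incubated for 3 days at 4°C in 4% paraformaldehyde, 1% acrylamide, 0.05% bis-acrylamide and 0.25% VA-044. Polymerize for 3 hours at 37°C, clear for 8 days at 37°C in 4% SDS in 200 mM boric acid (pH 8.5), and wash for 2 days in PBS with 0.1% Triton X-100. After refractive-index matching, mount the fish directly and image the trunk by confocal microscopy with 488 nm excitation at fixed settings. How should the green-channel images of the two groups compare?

The main thing to weigh is whether your GFP survives fixation and eight days in SDS. It is a soluble cytoplasmic protein, so it would wash out of unfixed tissue, but three days in paraformaldehyde with acrylamide crosslinks it to neighbouring proteins and the gel. Its folded barrel is also unusually resistant to SDS at mildly alkaline pH and 37°C. Denaturation becomes a serious problem with much greater heat or with acid, neither of which you are using. You may lose some brightness, but with strong endothelial expression you would have to lose nearly all of it to hide the vessels. That is unlikely here, even with a soft 1% gel.

Autofluorescence also deserves a thought, because aldehyde-fixed muscle, scales, bone and gut contents all emit under 488 nm excitation. Residual blood can even outline a few large vessels faintly. However, this background should be similar in both groups and is unlikely to imitate a bright, continuous capillary network. Your siblings, imaged at the same settings, will show how much it contributes.

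Finally, an adult trunk is thick. Pigment deficiency removes the main absorber, and lipid extraction and index matching reduce scattering, but signal will still fall with depth, and the objective's working distance may limit your reach. That affects how far in you can survey, without removing the difference between groups at accessible depths.

You should see a clearly brighter, branching green vascular network in the transgenic fish, including segmental vessels and muscle capillaries, sharpest near the surface. The siblings should show only dimmer, diffuse or structural autofluorescence, with no comparable network. Native GFP should be sufficient without antibody staining, so you can proceed as planned and compare the groups at matched depths.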